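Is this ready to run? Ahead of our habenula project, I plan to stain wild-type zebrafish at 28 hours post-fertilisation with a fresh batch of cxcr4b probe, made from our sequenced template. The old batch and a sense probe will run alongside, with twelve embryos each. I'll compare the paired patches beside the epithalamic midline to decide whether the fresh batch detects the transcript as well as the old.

Background staining is the usual concern, but your sense control covers that. More interesting is that you're reading a marker shared by neighbouring populations, which misleads whenever the signal is credited to just one. Arctic diatom surveys overcount species in that way when their primers also amplify a second genus.

Your patches will indeed be mostly pineal projection neurons. They can persist in mutants without habenular progenitors, which is why that question needs separate habenular scoring at about 36 hours and brn3a at 48.

You, however, are asking only whether a probe detects cxcr4b RNA. Pineal cells contain the real transcript, and both batches face the same cells, so their identity cannot change your verdict. Run it as written, and accept the fresh batch if it matches the old and the sense control is clean.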